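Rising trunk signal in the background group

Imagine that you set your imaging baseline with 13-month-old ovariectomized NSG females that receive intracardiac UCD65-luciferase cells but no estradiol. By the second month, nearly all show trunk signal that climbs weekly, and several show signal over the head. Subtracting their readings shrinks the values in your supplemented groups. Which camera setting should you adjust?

**Likely cause:** The mice have metastases. Although estradiol drives UCD65 in young animals, aged NSG females support brain and body growth without it, ovariectomized or not. Adjusting the camera would only hide disease.

**Remedy:** Take background from tumor-free mice and recalculate head and body signals separately. Assess the affected animals today against humane endpoints for systemic burden, 15% weight loss, neurological signs, and problems eating or drinking. Before another aged cohort, pilot the line unsupplemented in aged and young ovariectomized mice for three to four months. Manage the present group as tumor-bearing.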